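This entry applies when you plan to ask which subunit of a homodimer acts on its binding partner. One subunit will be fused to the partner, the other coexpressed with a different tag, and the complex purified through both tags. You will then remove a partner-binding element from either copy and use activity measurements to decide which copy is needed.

1. Prepare the wild type, both single deletions, the double deletion and untethered controls. The two single deletions need not be equally stable.

2. Incubate every tethered construct for one assay's length, matching the assay's buffer, concentration and temperature. This matters most, because the tags only show what was together on the columns. In MglA–MglB, deleting the fused subunit's partner-binding region partly disassembles the purified complex and frees full-length dimers, although the cut is outside the dimer interface. Your pair could do likewise.

3. Gel-filter the incubated sample and determine each peak's mass by light scattering or its subunit ratio on a gel. Position is insufficient, as free MglB dimer elutes where the intact wild-type complex does.

4. Run several assays against the tethered wild type, since one can miss a defect. The unstable MglA–MglB preparation is impaired in hydrolysis yet releases GDP almost normally, perhaps with help from the freed dimers.

5. Report rates from unstable preparations as rates of mixtures. Call an element dispensable only when the construct lacking it remains both whole and active.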